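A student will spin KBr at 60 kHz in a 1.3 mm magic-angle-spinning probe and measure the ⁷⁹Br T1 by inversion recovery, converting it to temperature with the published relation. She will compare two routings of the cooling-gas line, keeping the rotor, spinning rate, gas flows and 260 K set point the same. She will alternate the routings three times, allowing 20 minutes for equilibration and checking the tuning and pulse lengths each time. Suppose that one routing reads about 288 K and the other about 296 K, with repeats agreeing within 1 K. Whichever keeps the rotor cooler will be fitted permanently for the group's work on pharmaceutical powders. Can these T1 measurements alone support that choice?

The first issue is whether T1 can resolve the difference. Near room temperature, the ⁷⁹Br T1 in KBr is roughly 80 ms and falls by about 0.6% per kelvin, so 8 K corresponds to a change of nearly 5%. That is readily measured by inversion recovery, and the gap is eight times the scatter between repeats.

Both readings are well above the 260 K set point, which might suggest a faulty thermometer. However, the set point describes the gas at the sensor, and friction at 60 kHz can warm a rotor by several tens of kelvin. Offsets of 28 and 36 K are plausible.

The calibration could carry an absolute error, and centrifugal stress could shift T1 slightly. With the same rotor at the same speed, these effects are shared, and because T1 falls monotonically with temperature they cannot reverse the ranking. The reading also averages over a temperature gradient, but the average over the same sample volume is a suitable measure of which routing cools better.

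Rerouting might disturb the probe or leave it still settling. Tuning and pulse lengths are checked each time, the tiny rotor equilibrates in seconds, and three alternations agreeing within 1 K after 20 minutes leave little room for drift to explain 8 K. A few widely spaced pulses deposit negligible heat.

The remaining question is whether the result transfers to pharmaceutical powders. These may experience extra heating under strong decoupling, so their temperatures need not equal those of KBr. But friction and heat removal occur at the rotor's outer surface, and extra heat from the contents gives no reason for the better-cooled arrangement to become the worse one.

The T1 measurements alone are sufficient for this choice. Given those readings, she should fit the routing that gives about 288 K.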